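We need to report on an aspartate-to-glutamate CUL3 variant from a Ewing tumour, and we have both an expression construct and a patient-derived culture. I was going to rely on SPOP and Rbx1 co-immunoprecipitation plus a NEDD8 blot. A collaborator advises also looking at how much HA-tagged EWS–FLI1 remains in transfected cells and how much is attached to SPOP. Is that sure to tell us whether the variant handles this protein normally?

Yes, for the conditions you test, provided wild-type CUL3 clearly lowers EWS–FLI1 in your assay. The comparison will reveal a shortfall, though it will not identify the step responsible.

Your original panel can pass a defective scaffold. It does so with E358Q, which retains both partners and its neddylation in cultured cells, yet leaves EWS–FLI1 high and reduces its binding to SPOP. Whether your substitution does likewise is what the following work will settle.

Put most of your effort into the abundance blot, because it registers a failure either to recruit the substrate or to ubiquitinate it. Set up empty vector and several doses of each CUL3 construct, staying below saturation and checking that cullin protein levels match. Keep proteasome inhibitor out, since it would block the very loss you want to see. If wild type makes little difference relative to empty vector, fix the assay before going further.

Next, immunoprecipitate SPOP with each cullin present and probe for EWS–FLI1. Start from equal amounts of substrate, or any that escaped degradation may disguise weak recruitment. Even perfectly normal recovery cannot clear the variant by itself.

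Then silence CUL3 and SPOP individually in your patient-derived culture and in wild-type Ewing lines, verifying the loss of each protein. This is useful corroboration, although whether it beats other follow-up tests is untested. Accumulation of EWS–FLI1 in the wild-type lines alone points to a compromised pathway in your culture, but unrelated cells cannot pin that on the variant. Accumulation everywhere is no acquittal, as a partly active variant or a remaining normal allele could produce it.

Base the report on the titration. If the two constructs perform alike at every dose, write that the variant is functional toward EWS–FLI1 in this system. If the variant leaves more substrate in repeated experiments, do not report it as neutral, and confirm slower degradation with a half-life measurement.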